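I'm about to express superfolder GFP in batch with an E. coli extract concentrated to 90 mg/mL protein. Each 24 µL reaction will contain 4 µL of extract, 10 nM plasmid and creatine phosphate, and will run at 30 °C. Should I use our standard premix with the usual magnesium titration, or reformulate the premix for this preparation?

That 90 mg/mL catches the eye, because a recipe developed at one strength of its active component can fit badly at another. In E. coli reactions containing far more than the usual 10–20 mg/mL extract protein, the best level of nucleoside triphosphates (NTPs) rises, and a standard premix can cost most of the yield.

For that to happen, though, the extract must be concentrated in the reaction itself. You're diluting yours sixfold, to a final 15 mg/mL, which is just what the premix was designed for.

So take your first option. The doubled or tripled NTPs that help dense reactions offer you nothing, and high levels inhibit dilute ones like yours. Leave the premix as it is, titrate magnesium as you would for any new batch, and go ahead.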